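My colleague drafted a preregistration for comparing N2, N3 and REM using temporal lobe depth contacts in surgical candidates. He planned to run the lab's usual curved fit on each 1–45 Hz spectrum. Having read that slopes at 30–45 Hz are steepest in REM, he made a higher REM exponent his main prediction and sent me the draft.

I advised replacing that prediction. A line's slope partly reflects where the spectrum bends, so neither narrowband nor broadband rankings predict χ in log10 P(f) = b − log10(k + f^χ). He should expect χ to be roughly level across these stages. What moves is the knee frequency, k^(1/χ). He should register it as primary, predict that N3 falls below both N2 and REM, and test those contrasts within patients. Because the supporting evidence is preliminary, he should also register an equivalence test for χ.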